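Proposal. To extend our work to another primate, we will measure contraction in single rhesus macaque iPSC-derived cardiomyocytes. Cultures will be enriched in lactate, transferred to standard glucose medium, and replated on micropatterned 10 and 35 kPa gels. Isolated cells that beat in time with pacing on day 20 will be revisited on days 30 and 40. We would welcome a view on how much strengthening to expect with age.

Review. Contaminating fibroblasts are unlikely to distort the forces, because you enrol only isolated, beating cells.

I would not promise strengthening, however. Your forecast assumes that a regime which yields good young cultures will go on supporting them. Rapid early growth and long survival are separate properties, and the treatment that wins on one can lose on the other.

Human cardiomyocytes on such gels can behave this way. Those switched back to glucose are initially bigger and more forceful, but can then decline and die ahead of those that remain in lactate, especially at 35 kPa. If macaque cells do likewise, you could report a limited capacity to mature that really belongs to the medium. The human findings are inconsistent across laboratories, and I cannot say that they transfer between species.

Please add a pilot in which half the cells never leave the enrichment medium. For human cells, glucose-free RPMI 1640 with glutamine, B27 containing insulin and 4 mM sodium DL-lactate can suffice through day 40, without a recovery step. Feed both arms on alternate days, at both stiffnesses. Divide each cell's force by its day 20 force and report retention beside it, since the loss of weak cells can imitate maturation. Commit to a medium only after the day 40 measurement.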